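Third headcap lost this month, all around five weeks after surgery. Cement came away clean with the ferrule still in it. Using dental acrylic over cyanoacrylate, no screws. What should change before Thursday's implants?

Switch to an adhesive resin cement such as C&B Metabond or Super-Bond, applied directly to bone. A clean detachment means the bond to the skull failed: acrylic barely adheres to bone, and cyanoacrylate weakens over weeks of moisture. If you can't get any by Thursday, add two small stainless steel screws in separate skull plates and bury their heads in acrylic. For long tethered experiments, I'd use both.

Preparation matters just as much. Scrape off all the periosteum, clean briefly with 3% hydrogen peroxide before drilling, and rinse with saline. Crosshatch the bone with a scalpel, stop any bleeding, then apply the kit's etchant for up to 30 seconds, rinse and dry thoroughly. Mix the cement in a chilled dish and cover as much bare skull as possible, keeping off skin and muscle. Let it set before building a low, smooth acrylic cap.

Look at the lost caps, too. Soft tissue underneath suggests regrowth from the margins, while pus or softened bone suggests infection and needs your vet. If they came off during unplugging, hold the cap while easing off the sleeve, and replace tight sleeves. If they came off in the cage, remove anything they can snag on.

Check the remaining mice for wobble or lifting edges before each connection, since theirs may fail at the same age.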